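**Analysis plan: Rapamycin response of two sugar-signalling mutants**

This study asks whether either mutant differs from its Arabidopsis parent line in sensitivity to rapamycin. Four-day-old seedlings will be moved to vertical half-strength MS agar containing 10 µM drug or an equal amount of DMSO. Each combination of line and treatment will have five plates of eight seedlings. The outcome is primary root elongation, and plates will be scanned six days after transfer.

Tip positions will be marked at transfer and every 24 hours. Each line's mean daily elongation on rapamycin will be divided by its DMSO mean for that day.

Six-day totals could understate sensitivity because inhibition may disappear within 48 hours, possibly through precipitation. As evidence for this is sparse, a pilot will track these ratios and fix one window of active inhibition for all lines, provisionally 0–48 hours.

The primary test will be the line-by-treatment interaction on log elongation within that window, accounting for plate. Full time courses and recovery times will be reported separately.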